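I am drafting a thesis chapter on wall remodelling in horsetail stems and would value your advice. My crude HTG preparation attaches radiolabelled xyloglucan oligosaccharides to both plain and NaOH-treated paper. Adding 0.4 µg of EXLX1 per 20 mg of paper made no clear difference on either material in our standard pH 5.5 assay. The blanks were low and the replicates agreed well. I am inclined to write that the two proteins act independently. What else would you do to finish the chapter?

Hold that conclusion until you have repeated the comparison at other pH values. Your standard assay sits at HTG's optimum, where EXLX1 adds very little. Its help is usually clearest near 4.5 and more modest between 6 and 6.8. HTG might loosen cellulose adequately by itself at 5.5, although that idea is untested.

First, prepare mock mixtures containing both storage buffers and adjust them to 4.5, 5.5, 6.0 and 6.8. Then follow incorporation at 22°C for up to 24 hours to select an enzyme dose and time that are linear in all four.

Next, assay both papers at every value, with and without EXLX1, in triplicate or better. Correct against inactivated HTG and plot the rate difference beside the rate ratio, since a falling baseline can flatter the ratio.

If one pH responds, use it for an expansin dose series and for expansin-only, excess-albumin and soluble-xyloglucan controls.

Finally, word the chapter cautiously. The expected pattern has slender support, and stimulation on paper would not establish cooperation in living stems.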